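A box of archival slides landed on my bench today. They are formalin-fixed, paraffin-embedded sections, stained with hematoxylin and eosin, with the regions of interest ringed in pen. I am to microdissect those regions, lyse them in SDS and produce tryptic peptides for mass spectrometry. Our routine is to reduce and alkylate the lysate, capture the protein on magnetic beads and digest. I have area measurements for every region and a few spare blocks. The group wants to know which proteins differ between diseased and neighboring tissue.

H&E lysate can give up to 80% less peptide than unstained tissue when DTT and iodoacetamide go straight into it. Washing the protein on SP3 beads beforehand brings the yield back to about normal, so I must reorder our routine. I cannot count on washes after alkylation to undo the damage. Eosin is the probable culprit, although the mechanism is unproven.

I will extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, making sure the buffer contains neither reagent. Each cleared microdissected sample gets 200 µg of beads, while larger samples get ten times their protein mass. I will add 2.5 volumes of acetonitrile, shake for 10 minutes and remove the supernatant on the magnet. Two washes with 70% ethanol and one with acetonitrile follow.

Only once the washed beads are in 80 µL of 50 mM ammonium bicarbonate will I reduce, using 10 mM DTT for 45 minutes at 50 °C. After cooling, they get 20 mM iodoacetamide for 45 minutes at 22 °C in darkness. Trypsin goes in at 1:50 overnight at 37 °C, with an equal dose for four more hours.

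SDS may linger, so I will add formic acid to 1%, then acetonitrile to 95%, bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

How will I know it worked? Identification counts will not tell me, since injecting equal peptide amounts conceals the loss. The evidence is also limited to human brain. Before touching the ringed slides, I will run stained and unstained sections from several donors' spare blocks in both orders and measure peptides fluorometrically. For equal tissue amounts, stained yield divided by unstained yield should approach one with washing first. I will also compare missed cleavages and check that profiles group by donor rather than by stain.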